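## A shared subunit's signal can rise as its complex leaves

ChIP-seq reports the targeted protein, whichever complex carries it, so a shared subunit's signal can rise where one of its complexes is being lost. This happens with the HUSH silencing complex in mouse embryonic stem cells. Knocking out the transcription termination factor WDR82 sharply reduces chromatin binding by TASOR, a defining HUSH subunit. Yet signal for the shared subunit MPP8, scaled to total reads, rises at HUSH-bound IAPEz elements, a family of long terminal repeat (LTR) retrotransposons. It also rises at MPP8-only sites, which have little or no TASOR.

Profiling MPP8 alone therefore suggests that HUSH is gained at elements that are losing it. Restricting the analysis to validated HUSH targets does not solve this, because these IAPEz elements are genuine targets.

## What the MPP8 rise means

The rising sites coincide with those bound by the corepressor TRIM28, so a possible reason is that MPP8 binds there with TRIM28 complexes. Alternatively, MPP8 may simply remain on the abundant H3K9me3 at these LTRs, a repressive histone mark it binds directly, while scaling to total reads turns losses elsewhere into an apparent gain. Either way, MPP8 misreports HUSH. Without calibration, such as a spike-in, describe the rise as relative.

## Reading HUSH occupancy from TASOR

A workable approach is to profile TASOR alongside MPP8 in control and perturbed cells, and infer HUSH occupancy from TASOR. Tagging endogenous TASOR avoids its problematic antibodies. Define targets by both subunits in control cells, since H3K9me3 is absent from most TASOR peaks and present at many MPP8-only sites.

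Keep LINE-1 and LTR retrotransposons separate, because pooling can cancel opposing changes. Comparing MPP8 changes with existing TRIM28 profiles flags suspect sites, but cannot recover HUSH occupancy there.

To check your own system, run TASOR and MPP8 ChIP-qPCR on the same chromatin at a few HUSH-bound LTRs, using locus-specific primers and comparing perturbed and control cells as percent input. If TASOR falls while MPP8 holds or rises, MPP8 is misreporting HUSH there.

## When MPP8 is enough

After WDR82 loss, MPP8 falls together with TASOR at HUSH-bound LINE-1 elements and H3K9me3-negative sites, which together make up most HUSH targets. There it correctly reports the direction of change. The mismatch is known for this one perturbation in one stem cell line, and whether it extends to other perturbations, cell types or complexes isn't established.

By default, measure TASOR in both conditions before claiming that HUSH is gained, kept or lost at LTRs or TRIM28-bound sites. With only MPP8 data, report the MPP8 signal and leave HUSH occupancy at those sites unresolved.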